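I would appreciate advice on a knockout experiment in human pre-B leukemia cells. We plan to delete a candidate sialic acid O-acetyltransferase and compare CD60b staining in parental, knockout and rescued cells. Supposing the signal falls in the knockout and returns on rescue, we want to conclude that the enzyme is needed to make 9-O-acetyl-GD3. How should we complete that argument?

The enzyme you are deleting could acetylate sialic acids on proteins as well as lipids. CD60b antibodies detect numerous proteins on pre-B leukemia blots, likely through such sugars, and their 100 kDa band contains nucleolin, some of which carries 9-O-acetyl sialic acid. Loss and rescue of staining might therefore reflect changes in glycoproteins.

Make lipid analysis the central experiment. Extract all three lines without alkali, which would remove the very group you are studying, and try mass spectrometry for both GD3 and its O-acetylated form. Thin-layer immuno-overlay is another reasonable starting point, since the antibody remains suitable for separated lipids.

To see whether proteins change too, expose replicate lysate strips from each line to active or inactive 9-O-acetylesterase, then probe for CD60b. Run an isotype control and check deacetylation with a 9-O-acetyl sialic acid probe. Bands erased only by active enzyme represent O-acetylated proteins.

Describe the cytometry as CD60b reactivity. Conclude that the enzyme is needed for the ganglioside only when the extracted lipid itself disappears and returns.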